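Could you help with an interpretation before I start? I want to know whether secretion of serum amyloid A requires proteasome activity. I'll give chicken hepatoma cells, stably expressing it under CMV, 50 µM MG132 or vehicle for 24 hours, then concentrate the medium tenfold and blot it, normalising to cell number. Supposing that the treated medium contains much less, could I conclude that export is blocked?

You would be judging one step by a product that takes many steps to appear, under a drug that touches much of the cell. A signal can vanish through failure anywhere along that route. Certain worm mutants, for instance, lack a standard marker of meiosis, for unknown reasons, although their germ cells enter meiosis perfectly recognisably. Trusting the marker creates a block that isn't there.

Your marker is protein in the medium, which needs synthesis before export. Reduced synthesis would make you overestimate any secretion defect, so the conclusion wouldn't follow.

In these cells, your dose and duration can lower the transgene's mRNA, constitutive promoter notwithstanding, and deplete the protein severalfold from lysate and medium together. That is known from only one set of conditions, and the mechanism is open. Blot lysate and insoluble pellet too, and run RT-qPCR on every condition, with DNase, controls lacking reverse transcriptase, and verified reference genes. If message and protein both fall, export remains unresolved. Pilot 1–10 µM for 2–8 hours, and use a short pulse-chase to follow what fraction of the labelled protein leaves the cells.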